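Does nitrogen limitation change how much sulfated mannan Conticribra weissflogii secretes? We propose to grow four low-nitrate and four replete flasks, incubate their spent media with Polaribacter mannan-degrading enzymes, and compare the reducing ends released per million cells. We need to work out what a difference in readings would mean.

Each reading arises as mannan concentration × fraction digested × assay response. A ratio of readings therefore tracks mannan only if digestion is equal. Limited, informal evidence suggests that digestion can fail altogether in unpurified medium, so zero need not mean absence.

Purify and concentrate both treatments by anion exchange, discarding washes through 1.2 M NaCl and desalting the 1.35–2.5 M fraction. Spike sample and buffer equally with pure mannan, because equal gains show equal digestion. Check sensitivity with diluted standards. Compare flasks that pass both checks, giving negatives as below the detection limit, and enrich and retest the rest.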